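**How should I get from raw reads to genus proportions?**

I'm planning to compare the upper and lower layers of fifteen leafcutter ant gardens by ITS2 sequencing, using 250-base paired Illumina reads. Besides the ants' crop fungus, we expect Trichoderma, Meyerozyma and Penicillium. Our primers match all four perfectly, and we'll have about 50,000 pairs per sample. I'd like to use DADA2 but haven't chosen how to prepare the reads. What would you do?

**Best answer**

Most people would worry first about primer mismatches, but your perfect matches settle that for these fungi.

Think instead about the stage where you throw part of the data away and let the rest speak for the whole. That works only if every group is equally likely to be kept. When red deer are skinned, one parasitic worm's nodules come off with the hide while another's mostly stay on the carcass, so a survey of hides can miss a common species.

Your merged reads are the hide, and the rejected pairs are the unexamined carcass. Forward-read quality happens to be liable to collapse near base 125 in Trichoderma and 200 in Meyerozyma. Those pairs then fail filtering or merging, so a layer dominated by either could appear to hold little but crop fungus.

To recover them, trim each read according to its own quality before filtering. Avoid a fixed cut, because ITS2 varies in length. Remove primers and read-through, then run paired-end Trimmomatic with SLIDINGWINDOW:5:20, keeping pairs in which both mates survive. Follow with filterAndTrim using truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from these reads, denoise and merge. Finally, divide merged pairs by raw pairs for each sample, and investigate any unusually large loss.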